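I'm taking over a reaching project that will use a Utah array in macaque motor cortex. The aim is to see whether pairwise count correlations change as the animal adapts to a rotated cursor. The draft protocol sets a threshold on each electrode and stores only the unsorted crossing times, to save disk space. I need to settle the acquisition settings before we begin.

Storing only crossing times is the line to change, because it rules out whitening the voltages across channels. In macaque V1, unwhitened Utah array recordings give many crossings coincident within ±0.5 ms and broadly higher correlations. Whitening before detection removes most of those coincidences. Motor cortex may or may not behave alike, but this is the sensible place to start.

With continuous data, I can high-pass at 300 Hz, remove the across-channel median and call the result X. Its channel covariance EΛEᵀ gives the whitening matrix EΛ^(−1/2)Eᵀ, once near-zero eigenvalues are regularized. I'll whiten once to locate 3σ events, refit on X without them, and apply the new matrix throughout. Then I'll take 6σ crossings at their minima, drop those beyond 20σ, and keep the lower minimum when two fall within 0.2 ms.

To see whether our rig is affected, I'll compare unwhitened ±0.5 ms coincidences with those after a few milliseconds of jitter. Against a channel firing at 20 spikes/s, chance is about 2%.

I'm ordering the disks and switching on continuous recording.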